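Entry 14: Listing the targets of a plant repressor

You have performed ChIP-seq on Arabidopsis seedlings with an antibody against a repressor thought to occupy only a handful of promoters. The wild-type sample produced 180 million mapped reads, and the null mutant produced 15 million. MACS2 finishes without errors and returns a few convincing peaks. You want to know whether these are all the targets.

The list may be short by as much as half. With a twelvefold depth gap, MACS2's internal scaling is not equivalent to using fewer reads, and it can miss sites that smaller samples reveal.

1. Before removing duplicates, draw five random subsets near the mutant's depth. Use `samtools view -b -s 1.1`, then 2.1 through 5.1, for 18 million reads apiece.
2. Call each against the mutant at q = 0.05. If the whole library gives fewer peaks, do not base your target list on it.
3. Estimate fragment length L by strand cross-correlation, and repeat the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`.
4. Run irreproducible discovery rate (IDR) analysis on all pairs of these noisy lists, retaining peaks that consistently pass 0.01.
5. Compare the survivors with the default subset calls. Agreement suggests that strict thresholds are not hiding targets. Otherwise, vary the subset depth and look for a stable list.

Evidence for this loss is limited, so let step 2 measure it in your seedlings. Subsets share library artifacts, so confirm targets by ChIP-qPCR against the mutant.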